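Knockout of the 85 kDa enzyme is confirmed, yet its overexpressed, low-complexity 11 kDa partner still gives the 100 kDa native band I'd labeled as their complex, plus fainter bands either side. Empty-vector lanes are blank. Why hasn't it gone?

The band is most likely an oligomer of the 11 kDa protein, and its match to the expected complex size was a coincidence. Overexpressed low-complexity proteins often self-associate, and the flanking bands fit a ladder with different subunit numbers. Native mobility won't reliably tell you how many.

Run an expression titration in wild-type and knockout cells, where oligomers should shift toward smaller species at lower levels. Purified protein giving the same ladder, but one band on SDS gels, would be strong support. Otherwise, it may be binding RNA or another protein, so try RNase, then a pulldown with mass spec.

Relabel the band for now. The real complex could still exist, and a disordered partner may make it run well above 100 kDa, so probe whole wild-type native lanes for the enzyme and look for a shift when the partner is expressed. Disorder doesn't always slow migration, so check the position against complex reconstituted from purified proteins.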